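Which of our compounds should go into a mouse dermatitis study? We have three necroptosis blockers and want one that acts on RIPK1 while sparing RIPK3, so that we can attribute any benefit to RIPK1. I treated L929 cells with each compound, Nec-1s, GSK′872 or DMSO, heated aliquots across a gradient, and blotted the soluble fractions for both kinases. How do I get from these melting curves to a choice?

Use the curves for RIPK1 engagement, but test purified mouse RIPK3 kinase domain before choosing. GSK′872 binds RIPK3, yet you should expect its cellular curve to overlap with DMSO. Without a responding control, you could pick a dual inhibitor as your selective one.

Run a SYPRO Orange melt, titrating each candidate threefold down from 30 µM, and an ADP-detection kinase assay. Include GSK′872 at 30 µM and 1 µM, respectively. Advance a RIPK1 binder that neither shifts nor inhibits purified RIPK3 while GSK′872 does both, since it probably spares that kinase domain.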